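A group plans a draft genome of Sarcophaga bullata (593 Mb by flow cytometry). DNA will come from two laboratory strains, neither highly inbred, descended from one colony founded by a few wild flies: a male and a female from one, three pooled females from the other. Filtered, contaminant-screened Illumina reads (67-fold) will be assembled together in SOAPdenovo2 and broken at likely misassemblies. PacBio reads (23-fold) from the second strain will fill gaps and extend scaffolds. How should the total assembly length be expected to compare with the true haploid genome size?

Flow cytometry measures all nuclear DNA, including every repeat copy, whereas an assembly counts only the sequence that can be reconstructed separately. Two opposing errors follow, and there is no reason for them to cancel exactly.

Allelic variation could lengthen the assembly. Five flies contribute up to ten copies of each autosomal region, and sufficiently divergent haplotypes may assemble as separate contigs. However, both strains descend from the same few founders, and laboratory drift will have reduced their diversity further. SOAPdenovo2 also merges the bubbles caused by ordinary substitutions and small indels. Some divergent regions will probably be duplicated, but to push the total above the true size they must outweigh everything that is missing.

That missing fraction is likely to be substantial. In a fly genome of nearly 600 Mb, satellites, ribosomal arrays and young transposons can account for a large amount of DNA, which short reads collapse or leave unassembled. The PacBio reads will recover some interspersed repeats, but gap filling and scaffold extension cannot rebuild long heterochromatic arrays. A rough loss of 10 to 25% means 60 to 150 Mb, and retaining that much duplicate sequence from a bottlenecked colony is the less likely outcome. Breaking misassemblies mainly changes contiguity and has little effect on total length.

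The assembly should therefore be shorter than the true haploid genome, at roughly 450 to 550 Mb against 593 Mb, with the deficit mainly in repeats. The exact total will depend on the minimum scaffold length and whether gap characters are counted. A shortfall of this size is compatible with nearly complete gene content and a modest amount of allelic duplication.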